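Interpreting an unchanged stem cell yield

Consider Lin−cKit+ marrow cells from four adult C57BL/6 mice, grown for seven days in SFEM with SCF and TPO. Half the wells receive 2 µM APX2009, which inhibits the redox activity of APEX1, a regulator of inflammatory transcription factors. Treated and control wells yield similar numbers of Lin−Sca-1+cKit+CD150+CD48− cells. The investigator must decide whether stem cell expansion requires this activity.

Before declaring the activity dispensable, repeat the treatment in polyvinyl alcohol (PVA) medium, where inflammation stays low. Media containing albumin, including SFEM, drive differentiation and cytokine production and can conceal a need for basal interferon signaling, even at higher doses.

Run each mouse's cells with and without drug in both media, then divide treated by control stem cell numbers. Expect yield to fall by about half in PVA despite appearing intact in SFEM. Report the result for each medium. Whether cytokine compensation or albumin binding explains the gap is unsettled, and measuring free drug helps distinguish them.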